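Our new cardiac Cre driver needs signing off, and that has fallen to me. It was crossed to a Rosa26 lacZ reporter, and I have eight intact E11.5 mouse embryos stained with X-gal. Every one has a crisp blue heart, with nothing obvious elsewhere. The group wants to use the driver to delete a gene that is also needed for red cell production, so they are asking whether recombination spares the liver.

I must section through liver and heart before answering, however clean these embryos look. Recombined liver cells could be invisible from outside, probably because that organ is dark with blood and tucked beneath the blue heart. I will request ethanol-to-paraffin embedding with no xylene, since it can dissolve the X-gal deposit. In several embryos, I will look for blue liver cells, especially erythroblasts, on at least two sections without counterstain, comparing Cre-negative littermates and confirming that cardiac staining persisted. Approval of the driver waits for those slides.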